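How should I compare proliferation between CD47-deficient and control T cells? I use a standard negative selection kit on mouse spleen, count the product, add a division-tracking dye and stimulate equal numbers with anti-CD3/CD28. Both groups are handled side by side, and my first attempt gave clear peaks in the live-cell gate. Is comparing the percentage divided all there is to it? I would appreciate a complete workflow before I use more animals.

Stain for CD3, CD4, CD8 and NK1.1 in both groups, once after isolation and again at the readout. Many kits pull out NK cells using CD49b, CD11b and B220, leaving behind immature ones that express none of these. CD47-deficient spleens have more such cells, so equal counts can shortchange knockout wells of T cells. The NK cells also proliferate, probably on T-cell IL-2, and knockout ones proliferate more. Bulk signals can consequently err in either direction.

1. Set aside some of every preparation before adding dye, plus whole spleen for placing the NK gate.
2. Apply Fc block, a viability stain and the four antibodies. Include CD122 or NKp46 if you have room. DX5 detects CD49b and will miss these cells. In strains such as BALB/c, replace NK1.1 with NKp46 and CD122.
3. From all live singlets, report CD3+ purity and the CD4 and CD8 subsets.
4. Find the CD3−CD4−CD8− population and its NK1.1+ portion. Compare each between genotypes as a percentage of live singlets. Follow up any sizable NK1.1-negative remainder, which could contain CD122+ precursors or other lineages.
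5. Plate your target T-cell number divided by the CD3+ fraction. This fixes the input, although the contaminants stay.
6. If carryover differs, consider adding anti-NK1.1 to the cocktail or sorting CD4+ and CD8+ cells. Do the same to both groups and recheck purity. Anti-NK1.1 also takes out NKT cells and misses NK1.1-negative precursors.
7. At harvest, restain and assess division in NK1.1-negative CD4+ and CD8+ cells, because CD3 dims with activation.
8. Compare this with the ungated answer, which averages T-cell and contaminant division according to their shares at harvest. Verify any genotype effect after further purification, especially for cytokine or metabolic work, since gating leaves bystander effects intact.

The evidence is narrow, these fixes have not been validated, and cocktails vary. Your own stains will tell you how much this matters with your kit.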